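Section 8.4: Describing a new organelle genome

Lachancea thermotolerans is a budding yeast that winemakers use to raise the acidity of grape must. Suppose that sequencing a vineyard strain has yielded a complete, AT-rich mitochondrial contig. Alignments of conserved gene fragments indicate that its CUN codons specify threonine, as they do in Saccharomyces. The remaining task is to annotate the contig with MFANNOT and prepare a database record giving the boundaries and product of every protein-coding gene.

Locating a gene and translating it are separate operations, and here they need different codes. The yeast mitochondrial code, table 3, seems the natural choice for both. However, it lets MFANNOT initiate at AUA, a triplet abundant in flanking DNA but not an established start in these genes. The resulting proteins often carry false N-terminal extensions while appearing otherwise intact.

First define the boundaries by running MFANNOT with `-g 4`, the mold mitochondrial code, which has the same stop codons. Then join the exons at those coordinates and translate them independently, discarding the program's proteins because they show leucine at CUN.

Table 3 supplies the required threonine, but it may only approximate this organism's code. Many yeasts reassign CUN while apparently retaining AUA as isoleucine. Examine AUA with Codetta or at conserved alignment positions, and consider a custom table if isoleucine is supported. Such inference is weak when a codon is rare.

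Finally, correct the translation table in the record, verify AUG starts in the core genes, and compare protein lengths and intron boundaries with curated homologs.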